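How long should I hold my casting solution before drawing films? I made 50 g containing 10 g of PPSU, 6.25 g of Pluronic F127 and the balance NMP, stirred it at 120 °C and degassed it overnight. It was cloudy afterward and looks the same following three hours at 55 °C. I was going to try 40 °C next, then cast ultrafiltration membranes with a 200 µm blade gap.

Skip the 40 °C hold. With 20 wt.% PPSU and 12.5 wt.% F127, the mixture is two-phase everywhere between 20 °C and NMP's boiling point, however long you wait. Gently remix it, stopper it and chill it to about −16 °C, even if it gels. Try overnight, since the minimum time is unknown. Bring it back, still closed, to room temperature without heating. It should now be clear, but chill it for longer if it is not. Draw your films promptly with an unwarmed blade and plate, because this metastable solution will slowly separate again.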